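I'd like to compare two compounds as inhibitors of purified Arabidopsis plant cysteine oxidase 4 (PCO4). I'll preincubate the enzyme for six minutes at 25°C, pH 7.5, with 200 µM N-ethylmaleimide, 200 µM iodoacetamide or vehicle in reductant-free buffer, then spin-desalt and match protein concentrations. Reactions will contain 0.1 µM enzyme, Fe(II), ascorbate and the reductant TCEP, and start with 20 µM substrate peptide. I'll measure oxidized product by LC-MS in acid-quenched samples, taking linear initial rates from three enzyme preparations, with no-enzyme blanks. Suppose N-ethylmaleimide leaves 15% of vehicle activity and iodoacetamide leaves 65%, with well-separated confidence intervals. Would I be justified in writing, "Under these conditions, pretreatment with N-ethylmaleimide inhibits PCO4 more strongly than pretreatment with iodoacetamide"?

Your sentence compares two pretreatments, so what matters is whether anything after the pretreatment could create the gap between 15% and 65%.

Carried-over reagent could alkylate the substrate's N-terminal cysteine and mimic enzyme inhibition. However, even a poor desalting step that let through 5% would leave only 10 µM before dilution into the assay, where TCEP would consume some of the remainder. After dilution, that is too little to remove most of your 20 µM peptide.

The assay's reductants could also matter if they reversed one modification more than the other. Both compounds form thioethers with cysteine, though, and neither TCEP nor ascorbate should cleave these. Maleimide adducts can undergo slow exchange, but not appreciably during an initial-rate measurement at this pH.

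The enzyme might oxidize or lose iron during the reductant-free incubation and desalting, but the vehicle goes through the same handling, and every reaction receives Fe(II) and reductants. Any additional iron loss or unfolding caused by alkylation is part of the pretreatment's effect. Unequal recovery from the columns is covered by matching protein concentrations. Your blanks account for nonenzymatic oxidation, and linear initial rates guard against substrate depletion distorting the comparison.

That leaves the difference in intrinsic reactivity. N-ethylmaleimide generally reacts with thiols much faster than iodoacetamide at pH 7.5, so six minutes may leave the iodoacetamide reaction incomplete, and a longer incubation could narrow the gap. This would matter if you were claiming greater binding affinity, greater maximal inhibition or modification of a particular cysteine. You are claiming only that one pretreatment inhibits more at the same concentration and exposure time, and faster reaction is a legitimate reason for that to be true.

With well-separated confidence intervals across three enzyme preparations, you would be justified in writing the sentence exactly as it stands.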